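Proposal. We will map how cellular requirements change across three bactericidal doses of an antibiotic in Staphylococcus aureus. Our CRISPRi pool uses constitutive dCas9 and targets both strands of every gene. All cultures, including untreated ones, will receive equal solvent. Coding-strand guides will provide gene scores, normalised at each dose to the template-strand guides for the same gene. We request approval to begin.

Review. Solvent effects would ordinarily be my first query, but these are matched throughout. The difficulty is that the reference is a handicapped version of the perturbation itself, and handicaps often leave some function. A splice-site mutant used as a blank can still yield protein in another cell type, possibly through residual correct splicing.

Here, template-strand guides still repress slightly. At ribosomal genes that suffices to improve relative fitness, particularly at higher doses. The reference would thus rise with dose, while the strong guides would have disappeared before exposure. A real protective trend would be lost or even reversed.

Please revise before starting. Normalise to non-targeting or neutral intergenic guides, and analyse template-strand guides independently as partial loss-of-function alleles. Use them, clearly labelled, for essential genes whose strong guides are gone. Plot the ribosomal class at each dose, and verify apparent protection with absolute colony counts.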